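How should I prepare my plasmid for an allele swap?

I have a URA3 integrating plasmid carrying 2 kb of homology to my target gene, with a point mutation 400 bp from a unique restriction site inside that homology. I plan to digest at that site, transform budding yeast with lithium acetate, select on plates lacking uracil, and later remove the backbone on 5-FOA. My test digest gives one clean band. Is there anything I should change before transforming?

Best answer: Your host is budding yeast, where ends cut in the tube strongly stimulate homologous integration. Pre-cutting can cost colonies and targeted clones when donors are electroporated into human fibrosarcoma cells with an uncut chromosome. There, it is better to deliver a circle and cleave it inside the cell. That concern does not carry over to your transformation.

Digest to completion and transform as planned. Check both junctions by PCR, then sequence several 5-FOA survivors, because losing the backbone can leave either allele behind.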